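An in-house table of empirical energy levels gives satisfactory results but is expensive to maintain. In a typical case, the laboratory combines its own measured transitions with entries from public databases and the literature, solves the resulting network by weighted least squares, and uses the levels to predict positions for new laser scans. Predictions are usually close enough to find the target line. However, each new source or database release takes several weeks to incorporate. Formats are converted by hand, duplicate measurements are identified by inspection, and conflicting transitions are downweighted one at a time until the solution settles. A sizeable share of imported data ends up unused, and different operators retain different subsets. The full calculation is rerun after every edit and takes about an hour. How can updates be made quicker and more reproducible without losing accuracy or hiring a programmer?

Replace the one-at-a-time downweighting with automatic robust reweighting, which removes most reruns and most operator judgement. Try MARVEL first, since it is built for solving spectroscopic networks and flagging inconsistent transitions without programming.

- Keep source files untouched, and save one import recipe per format in Excel Power Query or OpenRefine.
- Check labels on import, since a wrong P/Q/R branch makes a good line look like an outlier. If lower-state energy plus position matches a trusted level with another allowed upper J, look the line up in its original source by lower state, wavenumber and intensity, and relabel it if confirmed.
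- Identify duplicates by isotopologue, quantum numbers and original reference. Keep independent measurements, but exclude database copies and calculated positions.
- Screen before cleaning. Prioritise sources connected to the levels you need, and check them against current predictions, flagging disagreements beyond about three combined standard uncertainties.
- Review flags in batches by source, since one calibration correction may resolve hundreds of conflicts.
- Record exclusions, relabellings and uncertainty changes in one shared file, reapplied at each update, so only new or changed entries need attention.

If you must keep your solver, calculate Huber weights for all residuals together in a spreadsheet, using the usual threshold of 1.345 standard deviations, and repeat for a few rounds. Check for a sparse-matrix option too, which could cut the hour substantially.

Before switching, have two operators independently repeat the last update, withholding some of your best measurements. Adopt the procedure if their tables agree and predict those lines as well as the old method. Mark levels resting on one transition, because no reweighting can expose their errors.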